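On plain agar, fruit fly larvae sit contentedly in yeast paste full of Erwinia bacteria. On nutrient agar they soon crawl away. The bacteria probably need fresh nutrients to make repellent cues, so the plain plate hides a real ability.

Mouse pups separated and weaned early onto recovery gel are underweight, with raised stress hormone, while those given moistened chow stay near normal. Malnutrition may be masquerading as an effect of separation. In each case, a background food supply shapes a result credited to something else.

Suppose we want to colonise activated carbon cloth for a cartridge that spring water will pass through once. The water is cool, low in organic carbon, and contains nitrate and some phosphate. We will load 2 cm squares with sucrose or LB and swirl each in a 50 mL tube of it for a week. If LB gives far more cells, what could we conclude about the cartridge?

Match the parts:

- Plain agar and gel correspond to the tube's small, unrenewed stock of minerals.
- Yeast paste and gel calories correspond to sucrose, which is food but not a complete diet.
- Apparent indifference and apparent separation stress correspond to "sucrose doesn't work".

The tubes probably understate sucrose, so they establish only that LB does better in tubes. Unlike a plate or a food cup, the cartridge is constantly restocked, and may need no richer food.

Learn to assess nutrients by their running total. On granular carbon in flowing groundwater, adsorbed sucrose can give several times more biofilm than LB, with a passing peak near day eight. Cloth may behave similarly, but check. Load 24 mg sucrose per dry gram and verify retention after rinsing. Calculate concentration × flow × time ÷ dry mass, aiming for about 1.2 mg nitrogen and 0.26 mg phosphorus per gram. Then compare both preloads in flowing cartridges on days four, eight and sixteen.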